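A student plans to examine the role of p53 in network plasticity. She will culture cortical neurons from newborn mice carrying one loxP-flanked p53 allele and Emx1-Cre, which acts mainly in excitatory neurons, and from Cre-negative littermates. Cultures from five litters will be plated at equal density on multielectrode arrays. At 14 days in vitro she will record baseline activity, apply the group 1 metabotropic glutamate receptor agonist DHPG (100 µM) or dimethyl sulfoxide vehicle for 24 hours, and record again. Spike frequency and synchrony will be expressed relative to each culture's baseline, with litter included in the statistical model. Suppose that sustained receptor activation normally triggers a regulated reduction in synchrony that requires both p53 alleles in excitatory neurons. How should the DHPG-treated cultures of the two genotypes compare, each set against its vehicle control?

A full day in 100 µM DHPG is prolonged stimulation, and losing neurons could itself alter firing and synchrony. For cell death to distort this comparison, however, the treatment would have to kill a substantial share of neurons, and do so differently in the two genotypes. That is unlikely. DHPG acts on metabotropic receptors that desensitise, and it lacks the strong excitotoxic action of NMDA or glutamate. Moreover, p53 promotes apoptosis, so removing one allele should leave neurons, if anything, more resistant. There is little reason to expect selective death in the Cre-positive cultures.

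The prediction therefore follows from gene dosage. Cre-negative cultures retain two working alleles, since loxP sites alone leave the gene functional. After DHPG, their synchrony relative to baseline should fall below that of their vehicle controls. In Cre-positive cultures, excitatory neurons have only one working allele, which is insufficient for this response. Their reduction should be absent or markedly blunted, leaving normalised synchrony close to that of their own vehicle controls.

Baseline normalisation accounts for starting differences between cultures, and the vehicle groups account for solvent, handling and another day of maturation. The decisive statistic is the genotype-by-treatment interaction, with litter included as planned. Spike frequency need not follow the same pattern, because neurons can change how closely they fire together without changing their average rate. The expected signature is desynchronisation by DHPG in controls, with synchrony largely preserved in the p53 heterozygotes.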